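Washing phytoplankton before extraction is meant to ensure that the selenium you measure came from inside them. Plain saline, though, leaves selenite attached to their surfaces, and it enters your intracellular total. Adding phosphate removes more, probably by competing for the binding sites.

Cell biologists put similar trust in alkaline carbonate to empty mammary organelles and leave only membrane proteins. It sounds harsh enough. Yet some soluble milk protein stays, possibly clumped or enclosed in vesicles. Each treatment misses something, and the leftovers get promoted to membership.

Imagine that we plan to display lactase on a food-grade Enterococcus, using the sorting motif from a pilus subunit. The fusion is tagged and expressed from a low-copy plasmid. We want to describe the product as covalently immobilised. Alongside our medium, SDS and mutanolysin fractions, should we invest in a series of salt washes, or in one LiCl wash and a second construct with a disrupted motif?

With the salt series, we would again be defining membership by survival. The wall stands where the algal cell and the membrane stood, and any clinging lactase is the leftover. We might advertise a bond that never formed. Better washes help in those other fields, but here further failures to extract would still not identify the attachment.

Build the second construct. Enterococcal proteins can be absent from the medium, resist SDS and LiCl, and be liberated by mutanolysin without any sortase, so this behaviour earns only the words "tightly associated". Compare both constructs across all fractions at equal cell equivalents, using 0.5% SDS and 1 M LiCl separately. If disrupting the motif sends lactase into the medium or washes, say "motif-dependent anchoring". For direct proof of the bond, find the peptidoglycan-linked peptide by mass spectrometry.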